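**Comparing contig scorers**

Why does adding more sometimes deliver less? A test strip's line can weaken when extra detector antibody is added, if the capture antibody recognises the same sites. The detector arrives first and probably leaves too few free.

Likewise, fixing several pathway enzymes to fat droplets in yeast can give less product than fixing only the best one. They probably jostle for limited surface. In each case, demand grows while something essential stays fixed.

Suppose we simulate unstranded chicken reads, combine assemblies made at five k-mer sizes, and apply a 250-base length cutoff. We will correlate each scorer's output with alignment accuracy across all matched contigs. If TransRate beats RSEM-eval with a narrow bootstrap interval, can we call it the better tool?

Five assemblies raise the demand on one set of reads, our equivalent of the sites or surface. Longer contigs can take all the reads from accurate ones nested inside them, which then score lowest. That pile can create a precise-looking lead that reverses among the remaining contigs. Whereas the bench remedy is to add less, we need to describe the scores as delivered too, so report both views.

1. Flag contigs at TransRate's minimum or with RSEM-eval scores of zero or below.
2. Confirm that accurate flagged contigs are nested and have almost no reads.
3. Calculate both correlations with all matched contigs, then without any flagged by either tool.
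4. Tabulate both analyses with counts, flagging rules and paired bootstrap intervals.
5. If they disagree, report that bottom-scored contigs determine the ranking.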